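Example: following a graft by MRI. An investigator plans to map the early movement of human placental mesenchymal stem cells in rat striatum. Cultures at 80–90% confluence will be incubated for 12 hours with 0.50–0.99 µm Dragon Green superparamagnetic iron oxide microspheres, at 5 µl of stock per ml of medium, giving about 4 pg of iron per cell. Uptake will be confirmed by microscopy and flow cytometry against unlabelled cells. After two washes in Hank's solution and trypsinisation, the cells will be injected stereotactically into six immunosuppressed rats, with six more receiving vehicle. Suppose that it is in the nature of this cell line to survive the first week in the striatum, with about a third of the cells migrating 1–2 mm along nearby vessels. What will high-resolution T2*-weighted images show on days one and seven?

The straightforward expectation is a dark spot that develops dark extensions as the cells move. Iron oxide disturbs the local magnetic field and shortens T2*, and a few picograms per cell is enough to make small groups of cells visible at high resolution.

This would fail if the label killed the cells or changed them enough to stop them migrating, since the images would then show a stationary deposit of iron. However, about 4 pg per cell is a modest load, within the range that mesenchymal stem cells ordinarily tolerate well. The iron is enclosed in polymer microspheres, which remain in endosomal compartments and release very little over a week, so there is little free iron to cause oxidative damage. Even a slight slowing of division would hardly matter, because the experiment follows the position of cells that divide little after grafting into brain. For the same reason, dilution of the label over seven days will be small. Nothing in this dose or timescale suggests that labelling will prevent the line from behaving as it normally does.

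On day one, the six grafted rats should therefore show a compact, strongly hypointense region at the striatal injection site, perhaps with some signal loss along the needle track. It will look larger than the graft itself because the field disturbance extends beyond the cells. The vehicle rats should show only a thin track, with any small amount of bleeding it caused.

On day seven, the dark core will persist, since about two thirds of the cells remain there. The migrating third should appear as fainter streaks or chains of dark spots extending 1–2 mm along nearby vessels, absent on day one and in the vehicle group. The straightforward expectation holds, and the images will show a persistent graft with short-range migration along vessels.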